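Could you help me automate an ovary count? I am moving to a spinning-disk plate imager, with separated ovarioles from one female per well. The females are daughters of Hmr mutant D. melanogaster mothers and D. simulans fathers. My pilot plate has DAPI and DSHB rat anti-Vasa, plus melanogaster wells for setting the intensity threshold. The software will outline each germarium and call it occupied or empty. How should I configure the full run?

Change the stain before tuning the software. Your rat monoclonal binds melanogaster Vasa but not simulans Vasa, and in these hybrids the simulans protein can be the only one detectable from the germarium through stage 3. No threshold will recover those cells, so the program could call nearly every occupied germarium empty. Bright older chambers would hide the fault, because melanogaster Vasa appears later.

1. Obtain an antibody that recognizes Vasa from both species. For a rabbit polyclonal, try 1:500 after 30 minutes of fixation in 3.7% formaldehyde. Polyclonals vary, so include wells of each parental species and require germarial staining in both.

2. Set exposure and threshold on hybrid germaria. Simulans Vasa may be several times less abundant than melanogaster Vasa in hybrid ovaries, and a cutoff taken from your bright control wells could discard real cells.

3. Keep the monoclonal in a second channel on a new pilot plate. Have the software count germaria positive with the polyclonal, then calculate the fraction of those that are monoclonal-negative. This estimates the monoclonal's miss rate. The evidence for delayed expression is qualitative and limited to one cross, so you need this check for your own stocks.

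4. Send empty calls for manual review with Traffic jam and alpha-spectrin, using the monoclonal's channel for one of them once the pilot is done. Traffic jam identifies somatic cells, while spectrin shows round spectrosomes and branched cyst fusomes. Call a stem cell only when it has a spectrosome and sits in the niche.

5. Export occupied germaria divided by all germaria scored for each well, along with the antibody used and your rule for choosing ovaries. Keep finding germaria by DAPI so that empty ones enter the denominator.

Expect many truly empty germaria even then. Relabel the first plate's negatives as "no detectable melanogaster Vasa," and keep them out of any training set.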